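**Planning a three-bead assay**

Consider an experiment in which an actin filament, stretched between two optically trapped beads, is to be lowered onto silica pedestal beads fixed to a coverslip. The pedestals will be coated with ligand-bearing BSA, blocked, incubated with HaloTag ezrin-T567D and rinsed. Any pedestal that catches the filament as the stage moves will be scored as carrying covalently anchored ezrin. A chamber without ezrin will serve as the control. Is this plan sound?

Add a chamber whose pedestals lack the ligand but receive the same blocking, full fusion protein and rinses. The ezrin-free chamber tests whether the coating binds actin, but neither it nor a tag-only chamber can detect adsorbed active protein.

BSA-coated silica exposed to this fusion can yield a single binding event without covalent coupling, and fixing the bead to a coverslip does not remove that possibility. One catch is therefore insufficient evidence of anchoring. The effect has only been noted incidentally, and how often or why it occurs is unsettled.

Survey 50 to 100 pedestals of each type before excluding any. After a first catch, keep probing for about ten times the normal interval on pedestals that rebind. Tabulate one-time binders separately, and present results with and without them.

Repeated catches on ligand-free pedestals call for better rinsing or blocking first. If those pedestals catch only once while coupled ones rebind readily, a two-event minimum is a serviceable criterion, although its benefit is unproven. In that case, score only repeating pedestals as active.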